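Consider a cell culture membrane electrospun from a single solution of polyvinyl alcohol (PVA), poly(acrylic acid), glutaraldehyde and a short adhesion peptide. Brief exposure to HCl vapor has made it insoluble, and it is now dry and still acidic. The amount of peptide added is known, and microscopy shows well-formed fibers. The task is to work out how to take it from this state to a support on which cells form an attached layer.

Make the first soak 1 M NaOH, which is corrosive, for 12 hours at room temperature, and only afterward wash with medium until the pH stays at its fresh value. The order follows from a peptide balance.

1. Adhesion depends on the peptide remaining at seeding, which equals the amount loaded minus the amount lost to every bath.
2. Acid curing crosslinks PVA but leaves the peptide able to escape. Intact fibers therefore say nothing about retention.
3. In water or medium, loss continues over roughly a day, until attachment resembles that on plain PVA. Raising the load leaves this escape route open.
4. Strong base applied first keeps peptide in the membrane through later washes, with no separate coupling.
5. Base cannot recover peptide already poured away, so it must precede every wash.

Step 4 is empirical. Its mechanism is unknown, the conditions are not optimized, and neither covalent bonding nor retention for weeks is established. Check the balance with fluorescent peptide, measuring liquid and membrane over 24 hours in water or NaOH, then another day in water. Use pH-matched standards and a dye-only alkali control.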